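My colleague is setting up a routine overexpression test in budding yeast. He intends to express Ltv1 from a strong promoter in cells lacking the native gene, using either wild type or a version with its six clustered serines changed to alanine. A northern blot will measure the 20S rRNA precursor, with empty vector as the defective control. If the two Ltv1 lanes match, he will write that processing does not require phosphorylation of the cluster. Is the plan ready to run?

The plan needs partial mutants. In yeast Ltv1, the six-alanine protein supports normal rRNA processing, whereas replacing just three of those serines impairs processing, growth and release from pre-40S particles. The masking occurs with and without overexpression. He should therefore expect matching lanes, but they will not justify his sentence, and a weaker promoter will not solve the problem.

The empty vector is worth keeping, since it shows what loss of Ltv1 looks like. It cannot reveal whether some substitutions conceal the effect of others.

He should clone S336A/S339A/S342A and several other subsets into the same vector, because the outcome depends on which serines are changed. He should also make the glutamate version of the most defective subset as an imperfect phosphomimetic. Alongside the northern blot, he should score growth after 3 days at 23 °C and immunoblot 7–45% sucrose gradients for Ltv1 retained in the 40S fractions.

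My recommendation is to add the partial mutants to this cloning round and write the conclusion from a blot that carries the entire panel.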